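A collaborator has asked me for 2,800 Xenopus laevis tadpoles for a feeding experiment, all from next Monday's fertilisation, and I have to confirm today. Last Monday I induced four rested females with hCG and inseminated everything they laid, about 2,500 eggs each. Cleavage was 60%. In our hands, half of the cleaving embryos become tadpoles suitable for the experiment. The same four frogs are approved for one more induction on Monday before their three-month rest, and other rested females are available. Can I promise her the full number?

Book two more rested females before you promise. Reusing last week's figures predicts 3,000 tadpoles, but that assumes the second clutches fertilise as well as the first.

Your four frogs should again lay about 10,000 eggs in total, since ovulating a week earlier does not appreciably lower yield. Cleavage is the likelier loss, so budget for 0.65 × 0.60 = 0.39. That means 3,900 embryos and, if your usual survival holds, 1,950 tadpoles. You would be 850 short.

You already inseminate every egg, so extra dishes alone cannot help. Each additional rested female should contribute about 2,500 × 0.60 × 0.5 = 750 tadpoles. Two bring the forecast to 3,450, which leaves some room for a poor clutch. Keep the clutches separate and count cleavage before giving your collaborator a final number.

The 0.65 is deliberately cautious, as the evidence for reduced cleavage is weaker than that for unchanged yield. Use one sperm preparation for all six frogs, and you can begin checking whether re-induction makes a difference in your colony.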